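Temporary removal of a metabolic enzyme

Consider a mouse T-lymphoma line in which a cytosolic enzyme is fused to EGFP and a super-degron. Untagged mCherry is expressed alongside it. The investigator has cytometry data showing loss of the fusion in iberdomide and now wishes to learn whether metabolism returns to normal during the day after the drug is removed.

Each fluorescence reading records the balance between new synthesis and continuing degradation. Replacing the medium does not guarantee that this balance shifts for good. Tagged EGFP treated with 0.1–1 μM iberdomide rebounds at 3 h but declines by 6 h, even when washed a second time. An apparently permanent metabolic defect could thus reflect renewed loss of the enzyme.

The remedy lies in the initial concentration. Wild-type mouse cereblon supports almost equally rapid depletion at 10 nM, after which the reporter regains roughly 70% of baseline in 3 h and retains it at 24 h.

Because an enzyme fusion need not match the reporter, compare 6 h exposures to 1, 3, 10 and 30 nM. Include washed vehicle and continuous-drug controls, and collect cells before exposure and 0, 3, 6 and 24 h after washout. Using geometric means from mCherry-positive cells, divide background-subtracted EGFP by mCherry, then by the vehicle ratio. Adopt the lowest sufficiently depleting concentration whose later values remain near or above the 3 h value. Interpret the metabolic results with incomplete restoration in mind.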